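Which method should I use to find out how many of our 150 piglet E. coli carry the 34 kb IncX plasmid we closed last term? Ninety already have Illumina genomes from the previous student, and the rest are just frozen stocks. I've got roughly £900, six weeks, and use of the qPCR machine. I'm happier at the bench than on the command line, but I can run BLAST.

I'd BLAST the 90 genomes and screen the other 60, plus any BLAST negatives, by PCR, then spend what's left confirming a few positives with long reads. Sequencing all 60 would probably exceed your budget.

Start by using the closed plasmid as a blastn query against each assembly. If you only have reads, Shovill on Galaxy will assemble them without the command line. Add up coverage across contigs, since the plasmid may be fragmented. At least 90% coverage at 99% identity is a reasonable starting threshold, but inspect partial matches, because related IncX plasmids share much of their backbone. The negatives need checking because assembly occasionally drops a whole plasmid that is in the reads. If you have no stock or DNA for one, use Bowtie2 on Galaxy to map its reads to your plasmid and its assembly together, and look for nearly complete plasmid coverage at a depth like that of your carriers.

Use those results to design three PCR targets: the IncX replicon and two well-separated regions distinctive to your plasmid, ideally including a junction between backbone and cargo. Avoid targets wholly inside resistance genes or insertion sequences, which turn up elsewhere. Check the primers in Primer-BLAST, then validate them on about ten sequenced isolates, including any with a different IncX plasmid. If a BLAST negative amplifies, check its reads before blaming the primers.

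Streak the frozen stocks, boil a colony in 100 µl of water for ten minutes, spin, and use 1 to 2 µl of a tenfold dilution. For SYBR qPCR, aim for 80 to 150 bp products, with 300 nM primers, annealing at 60°C and a melt curve. Include uidA as a lysate control, plus your original isolate, a known negative and water on each plate. True positives should appear within a few cycles of uidA. Ordinary PCR with longer products works just as well if you prefer gels.

Allow about £400 and three weeks for screening. The remainder should buy commercial Nanopore genomes for roughly four or five isolates, prioritising those with only some targets and a couple of clear positives. Report the unconfirmed positives as carrying a closely related plasmid, since PCR cannot show that it is intact.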